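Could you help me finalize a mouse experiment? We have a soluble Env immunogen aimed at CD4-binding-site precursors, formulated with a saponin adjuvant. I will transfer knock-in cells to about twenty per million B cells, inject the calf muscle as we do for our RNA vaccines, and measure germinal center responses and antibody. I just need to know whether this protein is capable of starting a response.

Borrowing the RNA route is the customary choice, but a blank result could reflect delivery and tell you little about the protein. The established example is ApexGT5 trimer in Sigma adjuvant, in mice with roughly ten PCT64 precursors per million. It primes intraperitoneally and barely does so intramuscularly at the same dose. Your immunogen and adjuvant differ, so muscle may serve you perfectly well.

Find out by splitting one batch between intramuscular and intraperitoneal groups at equal doses, keeping your twenty per million. Give each route an adjuvant-only control. At about day 13, assay epitope-specific serum IgG and count donor germinal center cells in both spleen and draining nodes.

Should both routes fail, you have no verdict yet, so check protein quality and engraftment and retry near 100 precursors per million. Should the calf injection prime well, stay with it. Should only the intraperitoneal injection succeed, call the protein active, report its limitation in muscle, and do your priming work intraperitoneally.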